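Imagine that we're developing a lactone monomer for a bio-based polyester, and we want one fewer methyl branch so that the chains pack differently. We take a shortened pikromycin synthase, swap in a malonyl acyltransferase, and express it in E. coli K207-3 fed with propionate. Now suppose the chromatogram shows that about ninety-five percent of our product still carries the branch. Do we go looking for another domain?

First, give the cells more malonyl-CoA. Add MatC to import malonate and MatB to activate it, then feed 20 mM malonate alongside 20 mM propionate at induction. Measure both monomers again, comparing titres and molar ratios with and without malonate. Why bother? On propionate alone, this host runs short of the very building block our domain needs, so a usable swap can look like a failure. Supplying it can shift the ratio over a hundredfold toward the less-branched monomer. So hold on to that domain, and judge it after you have fed it.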